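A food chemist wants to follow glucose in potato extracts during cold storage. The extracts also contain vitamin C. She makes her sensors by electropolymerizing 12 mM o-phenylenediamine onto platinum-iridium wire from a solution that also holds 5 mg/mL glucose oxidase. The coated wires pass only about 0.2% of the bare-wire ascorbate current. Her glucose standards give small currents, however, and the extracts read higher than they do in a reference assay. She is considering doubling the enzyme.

Question 1. How could vitamin C bias the readings through such a good barrier?

Answer. The error depends on ascorbate current relative to glucose current. A film grown from dilute monomer can seal tightly yet contain so little active enzyme that the glucose signal is tens of times weaker. Even a tiny leak then matters.

Question 2. What should she change first?

Answer. She should raise the monomer to 300 mM. Doubling the enzyme raises the enzyme-to-monomer ratio, which does not predict loading. With concentrated monomer, she can probably drop to 1 mg/mL enzyme without losing sensitivity.

Question 3. How can she tell whether this works for her?

Answer. Findings vary among laboratories, so she should prepare several wires from each bath. For each wire, she divides the glucose slope by the hydrogen peroxide slope. About 2% is healthy, while a far lower figure with normal peroxide detection indicates an enzyme problem. She then keeps the recipe with the smallest ascorbate-to-glucose current ratio at the concentrations found in her extracts.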